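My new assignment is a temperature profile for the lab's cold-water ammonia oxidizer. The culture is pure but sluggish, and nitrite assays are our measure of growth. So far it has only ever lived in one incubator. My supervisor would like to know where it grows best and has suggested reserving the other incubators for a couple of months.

That booking is too short, since the cold bottles need roughly a year. The warm ones need time too. My early front-runner could be at a temperature it cannot endure, and even its second passage could overstate its lasting pace.

I will keep that temperature, those beside it and our usual one going for three passages at minimum, with identical dilution and nitrite at transfer. Plotting each ln(nitrite) slope against passage number will expose any continuing slide relative to the usual incubator. The optimum is the fastest temperature that holds steady. Such fading is sparsely documented, so my first winner may survive.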